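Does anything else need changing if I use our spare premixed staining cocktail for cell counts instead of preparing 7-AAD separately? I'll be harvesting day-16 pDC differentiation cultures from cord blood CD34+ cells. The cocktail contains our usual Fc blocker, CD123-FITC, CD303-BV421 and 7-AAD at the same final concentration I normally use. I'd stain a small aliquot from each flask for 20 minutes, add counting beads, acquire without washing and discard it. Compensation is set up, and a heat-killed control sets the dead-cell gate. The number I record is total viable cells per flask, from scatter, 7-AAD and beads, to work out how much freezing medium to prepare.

The number that matters is viable cells per flask, so CD123 and CD303 are just along for the ride unless they change which events get counted. If I got a healthy, plausible count, could the cocktail have inflated it? Dead cells would have to escape the 7-AAD gate, but the dye is at its usual final concentration, twenty minutes is ample for staining, and a heat-killed control shows where dead cells fall. Losing beads would also raise the count, but they go in just before acquisition, with no wash to separate them from the cells. Debris could creep into the scatter gate, though no more than with 7-AAD alone.

If the count came out unexpectedly low, I would first wonder about FITC spilling into the 7-AAD channel. The pDCs will be bright for CD123, so uncorrected spillover could make live ones look dead. Compensation is already set up, however, and the residual spread from FITC should be small beside the signal from a permeable nucleus. BV421 is excited by the violet laser and emits far from 7-AAD, so it matters even less.

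Could the antibodies really remove cells from the count? Binding CD303 does signal in pDCs and can dampen their interferon response, which would concern me if these cells were going into a functional assay or the freezer. But the aliquot is discarded, the flasks never see antibody, and that signalling gives me no reason to expect membrane failure within twenty minutes. Substantial clumping is also unlikely with the usual staining antibodies and Fc blocker. Since the gates use only scatter, 7-AAD and beads, cells lacking either marker still count, and differences in differentiation between flasks won't be mistaken for differences in yield.

That leaves the cost of spending antibody on a simple count, and this cocktail is spare. Any small remaining difference between the two stains should sit within ordinary sampling and pipetting error, which is tolerable for working out a volume of freezing medium. I would use the cocktail as described and change nothing else.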